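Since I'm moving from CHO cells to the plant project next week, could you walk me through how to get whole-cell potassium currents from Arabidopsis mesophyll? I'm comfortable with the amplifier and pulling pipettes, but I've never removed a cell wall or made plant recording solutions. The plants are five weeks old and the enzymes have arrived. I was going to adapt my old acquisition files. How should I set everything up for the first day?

Make fresh protoplasts that morning, and lengthen your CHO protocols, since these currents activate slowly. Concentrations below are mM.

- Tape-peel the lower epidermis. Digest for an hour at room temperature in 1% cellulase R-10, 0.25% Macerozyme, 0.1% BSA, 400 mannitol, 10 CaCl₂, 20 KCl and 10 MES (pH 5.7).
- Filter through 70 µm mesh, wash twice in bath (100 g, 3 minutes), and keep on ice.
- For bath, use 30 K-gluconate, 10 CaCl₂ and 10 MES (pH 5.6).
- For internal, use 150 K-gluconate, 2 MgCl₂, 5 EGTA, 2 MgATP and 10 HEPES (pH 7.2). Bring both to about 500 mOsm with sorbitol.
- Seal gently with 5–10 MΩ pipettes, hold at −50 mV, and apply two-second steps from −160 to +80 mV. Correct for junction potential.

Expect mainly outward current. If cells break in before a gigaseal, negative holding can make inward current grow until they die, so try holding those at 0 mV and allow ten minutes to settle.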